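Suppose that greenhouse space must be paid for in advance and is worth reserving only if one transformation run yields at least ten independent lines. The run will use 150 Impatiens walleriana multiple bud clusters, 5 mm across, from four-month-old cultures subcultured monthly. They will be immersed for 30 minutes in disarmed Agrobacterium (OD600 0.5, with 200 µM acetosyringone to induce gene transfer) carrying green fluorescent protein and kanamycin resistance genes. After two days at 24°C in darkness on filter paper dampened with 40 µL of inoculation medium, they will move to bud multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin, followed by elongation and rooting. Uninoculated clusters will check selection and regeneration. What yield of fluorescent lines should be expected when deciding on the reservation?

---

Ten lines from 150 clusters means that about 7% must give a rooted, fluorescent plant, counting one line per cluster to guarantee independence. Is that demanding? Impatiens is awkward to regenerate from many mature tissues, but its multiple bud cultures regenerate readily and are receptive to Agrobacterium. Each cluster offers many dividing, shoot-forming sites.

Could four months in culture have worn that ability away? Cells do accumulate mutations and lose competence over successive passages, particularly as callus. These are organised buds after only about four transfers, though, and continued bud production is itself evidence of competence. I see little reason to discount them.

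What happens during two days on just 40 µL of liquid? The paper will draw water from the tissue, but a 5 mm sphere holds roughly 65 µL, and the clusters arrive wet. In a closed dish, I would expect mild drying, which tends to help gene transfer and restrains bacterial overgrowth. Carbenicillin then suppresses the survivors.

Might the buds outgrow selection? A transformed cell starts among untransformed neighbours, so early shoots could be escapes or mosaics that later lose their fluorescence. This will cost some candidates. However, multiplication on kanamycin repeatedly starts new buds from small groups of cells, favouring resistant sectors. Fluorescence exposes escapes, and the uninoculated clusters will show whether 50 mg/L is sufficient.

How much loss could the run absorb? That depends on how many clusters receive the genes in the first place. If half of the responders were lost, I would need at least twenty, and selection cannot enrich cells that were never transformed. Do two days of contact supply that many? The interval looks entirely conventional, and I could not have reasoned my way to rejecting it. What has been found experimentally for this tissue is that its receptiveness depends on a much longer coculture. Almost nothing fluoresces after two days, whereas six or seven gives a useful response. The cause is unknown and the evidence is narrow. The scant liquid is helpful here, because it can keep overgrowth in check for over a week.

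My forecast for this protocol is few or no independent lines, with reasonable confidence, so I would not reserve on it. I would lengthen coculture to six days on the same paper, and commit the money only after a small trial batch suggests that well over twenty of 150 clusters will produce fluorescent buds.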